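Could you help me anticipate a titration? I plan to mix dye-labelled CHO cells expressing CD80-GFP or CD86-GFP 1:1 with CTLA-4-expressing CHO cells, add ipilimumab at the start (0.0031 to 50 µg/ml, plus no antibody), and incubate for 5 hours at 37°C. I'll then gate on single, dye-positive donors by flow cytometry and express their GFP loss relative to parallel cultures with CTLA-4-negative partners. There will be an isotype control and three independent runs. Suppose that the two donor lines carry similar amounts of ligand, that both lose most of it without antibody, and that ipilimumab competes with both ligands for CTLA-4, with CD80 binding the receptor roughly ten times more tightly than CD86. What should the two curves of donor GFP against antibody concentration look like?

Let's put the amounts on the board first. At about 150 kDa, our ipilimumab runs from roughly 20 pM to 330 nM. Its affinity is in the nanomolar range, against roughly a few hundred nanomolar for monovalent CD80 binding and a few micromolar for CD86. The ligands compensate by being concentrated at cell contacts, where dimeric CD80 also gains avidity, so blockade can require much more antibody than simple binding does.

Could the antibody run out? If we assume 100,000 acceptors in 200 µl, each exposing 100,000 to a million CTLA-4 molecules as the receptor cycles, we have roughly 0.1 to 1 nM receptor. That can deplete the lowest doses, but the top dose is in excess by hundreds of times. Depletion might shift the foot of the curves, but should not reverse their order.

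Does adding antibody at the start flatter it? It gets a head start, since high doses bind within seconds to minutes while cells are still settling. However, over five hours contacts form and break, and fresh CTLA-4 keeps arriving from inside the cell, so competition continues throughout. Both ligands face the same timing. This would matter for a claim about disrupting established contacts, which we aren't making.

We should therefore see two rising, roughly sigmoidal curves of retained donor GFP against log antibody concentration. Both start low, near the no-antibody value, and climb towards the CTLA-4-negative control, while the isotype stays low. CD86-GFP is rescued at lower concentrations and should approach full protection. The CD80-GFP curve lies to the right, needing substantially more antibody, and may remain incompletely protected at 50 µg/ml. The separation could be around an order of magnitude, although avidity and cumulative uptake mean it need not equal the tenfold affinity ratio.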